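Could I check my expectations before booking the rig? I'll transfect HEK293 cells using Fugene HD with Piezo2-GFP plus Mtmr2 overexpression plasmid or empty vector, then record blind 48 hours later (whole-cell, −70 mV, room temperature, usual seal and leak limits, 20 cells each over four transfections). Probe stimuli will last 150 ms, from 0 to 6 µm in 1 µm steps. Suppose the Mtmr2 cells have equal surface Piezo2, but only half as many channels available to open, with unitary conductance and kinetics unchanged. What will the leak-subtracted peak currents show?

The Mtmr2 cells should give peak currents about half the size of the controls at each displacement that evokes a response. Peak current is the number of available channels times their open probability times the unitary current, and you've halved only the first. If controls averaged, say, −600 pA at 6 µm, you'd expect roughly −300 pA. Equal surface Piezo2 doesn't rescue that, because channels that can't open carry no current.

Both groups should show rapidly inactivating inward currents that grow with indentation, and the traces should overlay when scaled to their peaks. The smallest steps will give little or nothing in either group, and apparent threshold may be slightly higher with Mtmr2 because smaller currents take more indentation to clear the noise.

Could overexpression just make the cells sick and lower their currents generally? To alter this prediction, it would have to cut surface expression, channel function or recording quality beyond what you've specified. Your scenario fixes the first two, the clamp sets the voltage, and both groups must pass the same seal and leak limits, so I wouldn't adjust the expectation.

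Poking responses vary a lot, so individual cells will overlap, but 20 per group gives you a reasonable chance of resolving a twofold difference, most clearly at the larger steps. Go ahead and book the rig.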